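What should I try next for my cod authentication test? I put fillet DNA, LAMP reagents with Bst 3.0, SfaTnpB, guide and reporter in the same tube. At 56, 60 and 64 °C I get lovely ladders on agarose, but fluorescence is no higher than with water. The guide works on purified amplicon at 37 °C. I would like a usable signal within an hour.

Most people tune for a good ladder, which pushes this assay too hot. SfaTnpB cleaves reporter repeatedly, so it needs less product than agarose reveals. Although it tolerates 55 °C alone, the combined reaction can go dark there.

Try 42–54 °C at two-degree intervals and score only fluorescence over water controls. Primers and polymerase can also inhibit cutting, so reduce them if they dim your purified-amplicon reaction. You will probably land near 46–48 °C, perhaps without any ladder. That range has limited support, so check it with diluted cod DNA and related fish.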